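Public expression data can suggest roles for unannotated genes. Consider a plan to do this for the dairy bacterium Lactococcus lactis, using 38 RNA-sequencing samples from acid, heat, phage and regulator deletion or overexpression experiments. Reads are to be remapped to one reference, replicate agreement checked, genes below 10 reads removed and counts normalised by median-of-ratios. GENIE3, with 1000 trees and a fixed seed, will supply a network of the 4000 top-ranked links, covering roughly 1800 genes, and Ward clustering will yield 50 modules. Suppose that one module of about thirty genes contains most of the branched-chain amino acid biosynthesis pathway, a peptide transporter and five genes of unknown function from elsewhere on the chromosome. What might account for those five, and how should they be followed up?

Let's start with what we recognise. In L. lactis, branched-chain amino acid synthesis and peptide uptake are both repressed by CodY, which senses branched-chain amino acids, especially isoleucine. Because CodY acts at scattered promoters, five distant genes could easily follow the same signal.

Could our 4000-link cutoff have created this module? We have about 4.4 connections per gene, and 50 modules average 36 genes, so thirty is an ordinary size. Keeping 3000 or 5000 links changes the weakest edges, whereas co-transcribed genes under a shared repressor should be joined by strong ones. To dissolve the core, its links would mostly have to sit near the threshold, which is unlikely. A peripheral gene might move, and a quick rerun would show which.

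We should also ask whether 38 samples, perhaps a dozen or so distinct conditions, can separate regulation from a shared stress response. One large perturbation could pull in a passenger or two. However, general growth effects move hundreds of genes, and this small, coherent group points to something more specific.

So our best reading is that the five are candidate CodY regulon members, probably involved in amino acid or peptide supply, though not necessarily pathway enzymes. We would check their domains, operon neighbours and expression across experiments, then search upstream for the CodY box, approximately AATTTTCWGAAAATT. Next we would measure their transcripts in wild type and a codY deletion, with high and low branched-chain amino acids, expecting derepression on limitation or deletion. Promoter binding would establish direct control, and knockouts grown in defined medium or milk would test function.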